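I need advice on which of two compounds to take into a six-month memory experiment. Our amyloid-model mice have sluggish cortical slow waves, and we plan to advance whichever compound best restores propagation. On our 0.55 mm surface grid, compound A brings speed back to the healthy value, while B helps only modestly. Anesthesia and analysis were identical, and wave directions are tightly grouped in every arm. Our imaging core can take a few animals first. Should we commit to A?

Use the imaging core before committing. A could restore propagation, or it could break fronts into small, differently directed pieces. Your grid would average their arrival-time gradients into a shallow slope, which reads as high speed. B might then be the better compound despite ranking second. Identical analysis does not equalize this bias, and tightly grouped directions can result from the averaging itself.

1. Record calcium activity at about 0.05 mm per pixel in healthy, vehicle, A, and B animals. Keep compound and anesthetic doses as they were, since dose can change speed.
2. Within stretches of steady activity, band-pass at 0.1–5 Hz and take Hilbert-phase crossings of −π/2 as upward transitions. For the grid, set a log multi-unit activity threshold from its amplitude distribution. Group transitions into waves by proximity in space and time.
3. Convert arrival times T into local speeds with v = 1/√((∂T/∂x)² + (∂T/∂y)²). Obtain planarity from the phase's optical-flow vectors u at those transitions, using P = ‖Σu‖/Σ‖u‖.
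4. Now run the decisive test. Downsample the signals through several spacings to 0.55 mm, and detect waves from scratch at each, because coarsening also changes which waves are found.
5. For every arm, graph speed, planarity, wave count, and interwave interval against spacing. Set the electrode results beside the 0.55 mm imaging results.
6. Redo the analysis with another detector, such as local minima, which may shift some arms more than others.

Advance A on this criterion if its advantage holds as sampling gets finer. If it overtakes B only after coarsening, the ranking is scale-dependent and does not establish better restoration.

Evidence for reversals is limited, and there is no universal safe spacing or correction factor. Calcium is an indirect, slow readout, so resolution may not explain every disagreement with your electrodes. If imaging falls through, call your values apparent speeds at 0.55 mm and keep unresolved complexity open as an explanation.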